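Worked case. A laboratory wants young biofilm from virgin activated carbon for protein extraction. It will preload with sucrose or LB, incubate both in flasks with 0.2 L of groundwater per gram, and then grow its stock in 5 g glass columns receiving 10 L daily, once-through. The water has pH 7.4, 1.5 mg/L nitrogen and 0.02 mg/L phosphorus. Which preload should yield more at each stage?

Notice that one candidate is pure fuel and must get its building materials from the surroundings. Where these are scanty, measured output falls below true capacity. Isolated mouse muscle behaves similarly: stretch detectably raises protein synthesis in complete medium but not in a simple glucose and amino acid buffer, possibly for want of nutrients.

Here the flask is the thin bath. It holds 0.3 mg nitrogen and 0.004 mg phosphorus per gram, whereas consuming 24 mg sucrose takes roughly 1.2 and 0.26 mg. Expect LB to lead by around an order of magnitude. Carrying that ranking forward would cost most of the harvest.

The columns must be assessed on everything that passes through them. In eight days each gram meets 16 L, bringing 24 mg nitrogen and 0.32 mg phosphorus. This is probably why sucrose, which clings well to carbon, can give several times more attached cells than LB under flow. Expect the order to reverse, and load the stock with 24 mg sucrose per dry gram over 24 hours. Extract near day eight, because biomass declines afterwards.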